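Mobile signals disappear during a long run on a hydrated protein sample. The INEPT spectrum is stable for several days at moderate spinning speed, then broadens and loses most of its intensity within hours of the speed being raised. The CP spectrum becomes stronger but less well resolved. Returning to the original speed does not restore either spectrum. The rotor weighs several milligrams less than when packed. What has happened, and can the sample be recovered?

The sample has almost certainly lost water. Centrifugal pressure rises with the square of the spinning speed, and the increase probably forced liquid past the cap, helped by extra frictional heating. As the protein dried, its mobile segments became trapped in a range of conformations, which removes INEPT signal and gives stronger, broader CP. Heating or sedimentation alone would not explain the missing mass.

Recovery is often possible for fibrils and disordered proteins, but less certain for crystals, delicate folded proteins and condensates, which may aggregate irreversibly.

- Inspect the rotor and caps under magnification. Replace a loose or damaged cap, and never spin a cracked rotor. Residue outside suggests that protein or salt escaped too, so have the probe checked.
- Add back the missing mass as pure water, at 1 µL per milligram. Use buffer only if bulk liquid clearly leaked, because evaporation leaves the salts behind.
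- Spin the water down briefly in a bench centrifuge, seal, weigh and leave overnight at 4 °C, or at the usual storage temperature if cooling changes the sample's phase.
- Retune, recalibrate the pulses and repeat both spectra at the original speed and temperature. A one-pulse proton spectrum is the quickest check that the water is back.

If INEPT intensity, CP linewidths and chemical shifts all return, carry on. If the shapes return but both spectra are weaker, you have probably lost some protein. If CP stays strong and INEPT weak, unpack the material, soak it in excess buffer for a day or two and repack. Should that fail, make a fresh sample. For an ageing study, end this time course at the speed change regardless, since drying may have altered the kinetics.

Next time, use sealing plugs or a sealed insert, and test a buffer-filled rotor overnight at the top speed, weighing before and after. Raise the speed in steps with extra cooling, and check the water signal between blocks so that you catch a leak early.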